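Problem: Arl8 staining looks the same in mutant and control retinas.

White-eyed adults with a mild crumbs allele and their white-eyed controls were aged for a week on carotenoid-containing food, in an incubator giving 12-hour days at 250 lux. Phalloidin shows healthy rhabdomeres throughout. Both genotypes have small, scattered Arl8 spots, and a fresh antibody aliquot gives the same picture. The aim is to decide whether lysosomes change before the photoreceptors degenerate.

Raise daytime brightness to 2,100–2,500 lux at the vials, and keep the 12-hour nights fully dark. Expose fresh adults for five days at 25°C on the same food, then dissect both genotypes about six hours after lights-on.

The defect requires light, probably because rhodopsin turnover loads the lysosomes, so a match at 250 lux may be a false negative. Dimming is unnecessary for this allele, whose retina tolerates ten days of the brighter cycle.

Inspect the controls before comparing spot size and intensity. Their Arl8 compartments should line up near the rhabdomere bases. If rows are missing and clusters are rare, suspect that the light is still too weak. If large clusters are common, look for overexposure or light leaking in at night. Also recheck mutant rhabdomeres with phalloidin.

These settings rest on one allele in one laboratory, and failure in dim light is inferred, so let the control pattern guide adjustments. Pilot other mutants separately. Some deteriorate within ten days at 1,200–2,000 lux despite dark nights, while some show other endolysosomal defects in room light.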